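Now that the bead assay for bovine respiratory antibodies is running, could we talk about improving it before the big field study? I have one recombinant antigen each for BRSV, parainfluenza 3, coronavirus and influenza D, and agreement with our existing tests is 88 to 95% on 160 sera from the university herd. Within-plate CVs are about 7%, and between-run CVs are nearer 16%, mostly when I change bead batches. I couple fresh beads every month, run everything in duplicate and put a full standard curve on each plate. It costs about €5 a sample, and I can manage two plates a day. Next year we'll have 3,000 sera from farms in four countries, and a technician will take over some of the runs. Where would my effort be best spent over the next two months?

I'd put most of the effort into removing the bead batch variation and validating on sera like those you'll be receiving. Your within-plate precision and cost are already fine.

1. Couple one large lot per antigen, enough for the study plus about 30%, pooling smaller couplings if necessary. Store aliquots dark at 4 °C with blocker and preservative. Coupled beads often last many months, but it depends on the antigen, so test any old batches now and keep monitoring. Reserve single lots of conjugate and standard too. If one antigen proves unstable, recouple only that one and bridge lots with 20 to 30 sera.
2. Request 40 to 50 sera from each country now, since permits and shipping may take most of your two months. One herd won't represent their strains, vaccines or background reactivity. Look at positive and negative agreement separately for each virus, and investigate discrepancies by neutralization or hemagglutination inhibition. Negatives will be scarce, so look for calves whose maternal antibody has waned.
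3. Aliquot negative, weak and strong control pools for the whole study, and fix the acceptance rules. Reasonable starting points are at least 50 beads per region and controls within 20% of target. Add a bead carrying an unrelated protein with the same tag to flag sticky sera.
4. Write the protocol and have the technician run the same 40 sera as you on three separate days, aiming for between-run CVs below 15%, ideally nearer 10%.
5. Check whether single wells would do by reanalyzing your existing data using only the first replicate. If the calls barely change, you'd go from about 84 plates to 42, saving around four working weeks. Repeat the borderline samples and a random 10%.

Keep the standard curve until the controls show that a single calibrator works equally well, and add antigens only if the field sera expose a gap. During the study, mix countries and farms across plates, so that assay drift can't masquerade as a geographical difference.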